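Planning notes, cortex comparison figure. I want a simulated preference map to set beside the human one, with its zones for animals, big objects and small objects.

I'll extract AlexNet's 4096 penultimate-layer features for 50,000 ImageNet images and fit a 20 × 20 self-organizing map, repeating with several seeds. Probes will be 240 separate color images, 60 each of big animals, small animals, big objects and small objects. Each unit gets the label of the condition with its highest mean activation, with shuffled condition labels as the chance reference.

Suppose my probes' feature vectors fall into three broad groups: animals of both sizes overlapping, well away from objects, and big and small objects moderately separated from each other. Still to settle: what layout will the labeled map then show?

A self-organizing map pulls neighboring units toward similar feature vectors, so broad groups in the input tend to occupy continuous territories. Each unit keeps a full 4096-dimensional tuning vector, and only its position is two-dimensional.

Could that flattening hide the three groups? It would if their differences lay along minor directions that the map ignored. Here they are broad divisions among the kinds of things ImageNet contains in abundance, and three groups fit easily on a plane with 400 units. Fine distances will be distorted, but this coarse structure should survive.

I therefore expect a tripartite layout. The strongest division will separate animals from objects, and the object territory will split into big-object and small-object zones with a softer boundary. Within the animal zone, big and small labels will be intermixed or form weak patches, because a winner is assigned even when responses nearly tie. Positions and orientation will vary across seeds, but the three zones should recur, with preferences much stronger than under shuffled labels, qualitatively matching the human map.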